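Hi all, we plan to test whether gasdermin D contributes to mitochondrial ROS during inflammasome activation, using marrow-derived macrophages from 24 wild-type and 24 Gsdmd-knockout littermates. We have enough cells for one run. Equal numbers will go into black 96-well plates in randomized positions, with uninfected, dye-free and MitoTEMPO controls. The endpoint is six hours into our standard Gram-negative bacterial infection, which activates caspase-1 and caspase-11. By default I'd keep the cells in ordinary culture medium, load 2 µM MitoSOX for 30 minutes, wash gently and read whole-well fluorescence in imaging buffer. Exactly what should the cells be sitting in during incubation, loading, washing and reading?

For whole-well MitoSOX to compare mitochondrial ROS, we need similar numbers of cells holding their mitochondria and dye at the time of reading. We plate equal numbers, but then activate caspase-1 and caspase-11 for up to six hours. Wild-type macrophages will form gasdermin D pores and many may rupture, whereas lysis is delayed in knockouts. Even gentle washing can then remove more material from wild-type wells, shrinking or reversing the difference we want to measure.

Do our controls rescue us? Randomization handles position effects and dye-free wells handle autofluorescence. Uninfected cells do not undergo pyroptosis, and MitoTEMPO cannot report signal that has washed away. Having 24 mice per genotype only makes a biased estimate more precise. Normalizing to survivors would still omit the cells that responded most strongly.

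So we need to limit rupture while leaving gasdermin D active. Caspase inhibitors would block the process under study, and an earlier endpoint would be a gamble with one run. Glycine at about 5 mM suppresses the final NINJ1-dependent rupture while allowing pores to form. Ordinary media contain only about 0.1 to 0.4 mM, and protection is reversible, so a plain wash or reading buffer could let the cells burst at the last step. Glycine can feed glutathione synthesis, but giving it to every group makes that a smaller concern than selective lysis.

We still have open pores, which can alter dye uptake and retention, and oxidized probe can brighten by binding nuclear DNA. Glycine does not keep these cells alive, so we need to see where the signal sits before calling it mitochondrial.

The default carries a serious risk of mistaking differential lysis for a ROS effect. We should add 5 mM glycine to every well from the start of infection and keep it throughout: in the culture medium, the 2 µM MitoSOX loading solution, every warm wash and the phenol-red-free imaging buffer. Immediately after reading, we should image those same wells to check cell retention and mitochondrial localization.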